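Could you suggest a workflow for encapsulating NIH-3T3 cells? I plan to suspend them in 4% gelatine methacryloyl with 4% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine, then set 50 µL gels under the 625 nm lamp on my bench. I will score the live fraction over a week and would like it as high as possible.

Move the cure to 4 °C, because curing that ink on your bench roughly halves day-two viability. Also cut DMA to 2%, as it kills these cells.

Have moulds and medium chilled before adding cells, then illuminate straight away for about ten minutes. Most DMA will still be unreacted, so give each gel ten minutes in 3 mL of medium, kept cold as a precaution, before warming in fresh medium. Chilling stiffens some formulations, so time it identically and measure stiffness against bench-cured controls. Score survival on days one and seven.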